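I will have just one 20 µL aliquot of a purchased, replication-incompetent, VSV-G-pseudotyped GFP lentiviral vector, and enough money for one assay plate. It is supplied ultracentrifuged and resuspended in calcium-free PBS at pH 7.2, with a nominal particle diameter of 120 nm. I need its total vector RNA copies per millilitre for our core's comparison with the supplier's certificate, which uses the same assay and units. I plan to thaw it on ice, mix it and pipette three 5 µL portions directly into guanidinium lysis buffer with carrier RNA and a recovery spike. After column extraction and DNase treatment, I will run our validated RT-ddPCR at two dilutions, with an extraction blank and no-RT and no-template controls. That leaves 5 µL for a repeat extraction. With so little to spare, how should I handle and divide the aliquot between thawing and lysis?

The quantity I need is total vector RNA, so a particle only has to reach the lysis buffer with its RNA intact. It does not have to remain infectious. That removes most of the usual worry about handling lentivirus, since a damaged envelope costs transducing units well before it costs a short PCR target.

Could the three portions differ because the vector settles? Particles of 120 nm sediment negligibly over a few minutes on ice. Ultracentrifugation may have left clumps, but I am already mixing before sampling, guanidinium will dissolve whatever clumps I transfer, and serious unevenness should show as scatter among the extractions. VSV-G can make particles fuse or aggregate in acid, and phosphate buffer can turn acidic as it freezes, but the thawed suspension should be back near pH 7.2, and fused particles still contain their RNA. With no calcium in the PBS, there is no reason to expect a calcium phosphate precipitate to carry vector to the bottom either.

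Loss to plastic would matter more if I diluted the stock first, because the PBS has no stated protein to occupy the surfaces. As planned, each portion meets one tip while still concentrated and then goes straight into denaturant. An intermediate dilution would make the volumes more comfortable, but it would add a surface and a pipetting error before the spike could report on either. Five microlitres is well within the range of a small pipette anyway.

After that, the guanidinium inactivates RNases and the carrier limits losses on the column. The carrier also goes into the RT reaction, but inhibition should appear as disagreement between my two dilutions, while the blank covers any signal it brings. Leftover plasmid is covered by DNase and the no-RT control. Since the certificate uses the same assay and units, I have no conversion to worry about.

The reserve may come out slightly under 5 µL, and another freeze could reduce its infectivity, but I expect little change in RNA copies. I am confident the plan is sound as it stands. I will thaw on ice, mix gently, pipette the three 5 µL portions directly into lysis buffer and return the remainder to the freezer at minus 80 °C in its original tube.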